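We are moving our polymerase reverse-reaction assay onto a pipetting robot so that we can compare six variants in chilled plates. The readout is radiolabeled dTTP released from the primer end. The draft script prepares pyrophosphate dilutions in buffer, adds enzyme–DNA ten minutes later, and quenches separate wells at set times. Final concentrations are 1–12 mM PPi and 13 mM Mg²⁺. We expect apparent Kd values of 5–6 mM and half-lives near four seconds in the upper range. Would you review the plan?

Each point in such a plate reflects the PPi still dissolved while that well reacts. With magnesium, concentrations above roughly 5 mM start precipitating in about 30 seconds, so your ten-minute wait could create a false plateau. Keep the concentration range and reorder the script.

1. Dispense enzyme–DNA and PPi without magnesium. Verify that the variants do not bind PPi without metal.
2. Trigger each well with Mg²⁺ plus unlabeled dTTP at 20 µM final.
3. Quench the high-PPi wells between 2 and 20 seconds. Time turbidity on a dummy plate first, because that window has been little tested.
4. Extract single-exponential rates and fit k = kmax[PPi]/(Kd,app + [PPi]), reporting apparent constants.

Apply no metal-occupancy factor. When a step such as nucleotide release is limiting, the hyperbola can hold although PPi nearly matches total Mg²⁺, and the factor would distort it.

A mutation could make chemistry limiting, so rerun any variant whose early rates sag at high PPi with additional magnesium. Curves that halt prematurely suggest precipitation, and variants slower than precipitation cannot be measured this way.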